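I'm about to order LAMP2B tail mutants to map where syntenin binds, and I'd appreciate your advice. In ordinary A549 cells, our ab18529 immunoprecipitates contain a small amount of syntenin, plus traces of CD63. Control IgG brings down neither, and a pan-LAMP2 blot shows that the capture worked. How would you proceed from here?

Hold the order until you know which isoform carries syntenin. Your antibody can pull down substantial LAMP2A, an associate of CD63 and Alix, and neither control would expose that.

Probe leftover eluate with the LAMP2A antibody ab18528. Evidence for this cross-reaction is limited, so check your own lot. If the blot is positive, disrupt exon 9A and precipitate again, making sure the lysate still contains LAMP2B and syntenin. Losing syntenin from the eluate indicates LAMP2A dependence. Start mapping only if it stays, and also disappears when you remove LAMP2B.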